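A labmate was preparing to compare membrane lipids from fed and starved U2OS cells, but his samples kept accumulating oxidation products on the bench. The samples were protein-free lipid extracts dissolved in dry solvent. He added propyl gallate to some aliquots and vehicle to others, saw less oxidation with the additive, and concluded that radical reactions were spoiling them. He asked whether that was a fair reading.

The usual first move is to add an antioxidant and look for protection, and here that is right. Propyl gallate can mislead with living, starved cells, where it probably converts released superoxide into H₂O₂ and strengthens the signal for filopodia. That situation calls for catalase and added-peroxide tests. His extracts contain no cells or enzymes to release superoxide or respond to peroxide, so propyl gallate is doing its ordinary job of trapping lipid radicals. He can accept the result, protect all extracts equally, and check an additive-only blank for assay interference.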